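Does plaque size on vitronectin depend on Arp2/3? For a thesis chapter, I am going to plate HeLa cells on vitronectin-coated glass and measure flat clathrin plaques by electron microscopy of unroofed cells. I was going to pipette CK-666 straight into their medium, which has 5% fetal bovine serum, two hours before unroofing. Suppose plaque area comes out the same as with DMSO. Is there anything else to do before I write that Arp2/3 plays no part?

Writing that would mistake adding an inhibitor for removing branched actin. At serum levels of 2–10%, cultured mammalian cells can come through CK-666 treatment with abundant branched networks. Your plaques might keep their size simply because those networks are still beside them.

The biggest improvement is to change how you treat the cells. Let them attach to the coated glass as usual, then replace their medium with DMEM containing just 0.1% fetal bovine serum. About 18 hours later, put them into L-15 with 0.1% serum and 200 µM CK-666. Unroof after 4 hours. In HeLa cells, this produces strong inhibition, although some branches survive. Most lattices on the attached surface end up without branched actin, flat ones become bigger and more frequent, and few curved ones remain.

Alongside, prepare DMSO coverslips with the same coating, the same overnight starvation and the same 4 hours in low-serum L-15. This is especially relevant to your measurement, because flat lattices enlarge somewhat in starved vehicle controls. The drug's effect is much greater, but comparing against cells left in 5% serum would lump the two together.

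Next, look at the actin itself. Platinum replicas let you see it in the very images you use for plaque area. Mark each plaque as touching or not touching a branched network, and divide the number touching by the total for each condition. Do not count unbranched filaments as survivors, since the drug is expected to leave them.

Finally, read area and actin together. A clear size difference from the matched control supports a role for Arp2/3, even with partial inhibition, and that would also hold in your original medium. Equal sizes with branches still widespread leave the question open. Put a negative conclusion in the chapter only if sizes match and the treated plaques have largely lost their branches.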